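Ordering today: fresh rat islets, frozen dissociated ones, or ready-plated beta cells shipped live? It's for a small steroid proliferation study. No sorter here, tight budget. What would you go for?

I'd order fresh islets and dissociate them yourself. They usually give the best balance of cost and cell health, and you don't need a sorter if you identify beta cells by staining. Frozen dissociated cells often attach poorly after thawing, so choose them only if scheduling demands it. Ready-plated cells make sense if nobody can do the dissociation, but expect to pay more and ask about purity, steroids in the medium and plating date. Purified adult rat beta cells without serum can stop proliferating in response to glucocorticoids by day 6, so they could arrive healthy but too old.

For a pilot, get about 500 islets from young adult rats, allowing for roughly 500 recovered cells per islet. Rest them overnight, dissociate for 5 to 10 minutes in Accutase or dilute trypsin with DNase, and plate 5,000 to 8,000 cells per well in a 384-well imaging plate coated with laminin or 804G matrix. That covers about 30 wells.

Unsorted cells may not share that time limit, but to be safe, start the day after plating and no later than day 3. Treat in triplicate for four to six days, adding 10 µM EdU for the last 24 hours. Include matched vehicle and 10 µM harmine as a positive control. Use charcoal-stripped serum or a defined albumin medium, since ordinary serum contains steroids. Score EdU in insulin-positive cells, ideally with nuclear Nkx6.1 too, because dividing fibroblasts underneath can pass for beta cells.

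Before paying, confirm overnight delivery early in the week, and budget for three separate isolations, since those are your biological replicates.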